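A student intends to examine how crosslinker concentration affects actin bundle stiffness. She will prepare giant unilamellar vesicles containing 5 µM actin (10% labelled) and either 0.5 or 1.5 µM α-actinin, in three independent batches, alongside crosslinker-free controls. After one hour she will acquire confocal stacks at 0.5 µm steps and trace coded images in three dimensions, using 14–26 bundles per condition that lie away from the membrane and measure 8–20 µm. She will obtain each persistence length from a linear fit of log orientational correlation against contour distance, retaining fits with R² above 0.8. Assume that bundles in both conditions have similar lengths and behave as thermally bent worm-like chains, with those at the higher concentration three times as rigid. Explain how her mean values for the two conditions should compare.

For a thermally bent worm-like chain in three dimensions, orientational correlation decays as exp(−s/Lp), where s is contour distance. The fitted slope is therefore −1/Lp. Since Lp equals bending rigidity divided by kT, tripling rigidity triples persistence length at the same temperature.

Bundles need not be longer than Lp for this slope to be estimated, although short traces give noisy individual values, so 14–26 bundles will yield only an approximate ratio. Similar lengths and identical, coded analysis keep the comparison fair, and excluding membrane-associated bundles avoids curvature imposed by the wall.

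Her mean persistence length should be roughly three times as large at 1.5 µM α-actinin as at 0.5 µM.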